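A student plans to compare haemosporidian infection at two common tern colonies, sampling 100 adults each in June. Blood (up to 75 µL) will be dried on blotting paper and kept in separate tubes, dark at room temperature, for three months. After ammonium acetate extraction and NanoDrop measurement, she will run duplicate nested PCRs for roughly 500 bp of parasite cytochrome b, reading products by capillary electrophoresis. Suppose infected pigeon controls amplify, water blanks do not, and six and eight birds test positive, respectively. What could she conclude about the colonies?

Let's start with what could make an infected tern look clean. Three months on paper might fragment the DNA, and haem carried through extraction might inhibit the PCR. The pigeon controls show that the reaction works, but they only test storage if they were stored the same way. NanoDrop cannot settle it either, because it mostly measures DNA from the bird's nucleated red cells and says nothing about fragment length.

So how bad would the damage have to be? We would need to lose nearly every amplifiable 500 bp target in both reactions. Drying largely stops nucleases, and blood kept dry and dark routinely yields fragments that long after much more than three months. Our target is also mitochondrial and multicopy, while salt precipitation and dilution into the second PCR both reduce inhibition. Provided the spots are fully dry before the tubes are closed, substantial loss is unlikely. We may miss very light infections, as we would with fresh blood, but identical handling gives us no reason to expect more misses at one colony.

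Now we put up the counts. Six in 100 has a 95% interval of roughly 2 to 13%, and eight in 100 roughly 4 to 15%. The difference is two percentage points, give or take about seven.

She can therefore conclude that haemosporidian infection is detectable at both colonies at low prevalence, around 7% of adults in June, with no evidence that they differ. A modest difference remains possible, and she would need to sequence the positives to say whether the colonies share parasite lineages.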